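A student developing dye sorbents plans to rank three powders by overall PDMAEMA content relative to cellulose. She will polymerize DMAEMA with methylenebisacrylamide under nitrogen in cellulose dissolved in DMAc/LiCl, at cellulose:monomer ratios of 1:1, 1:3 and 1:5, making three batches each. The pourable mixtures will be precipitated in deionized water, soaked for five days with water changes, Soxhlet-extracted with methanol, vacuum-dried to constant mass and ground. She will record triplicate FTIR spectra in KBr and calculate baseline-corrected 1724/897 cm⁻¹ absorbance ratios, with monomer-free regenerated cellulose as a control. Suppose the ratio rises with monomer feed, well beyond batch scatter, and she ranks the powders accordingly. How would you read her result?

We can start by asking what else could raise this ratio if PDMAEMA content stayed the same. The 1724 cm⁻¹ band reports ester carbonyls, so leftover monomer is an obvious candidate. However, five days of water changes followed by methanol extraction should remove it, along with DMAc and LiCl. Residual DMAc, bisacrylamide amides and absorbed water appear mainly around 1620 to 1660 cm⁻¹, reasonably separate from the ester. The regenerated cellulose control would expose carbonyls introduced by dissolution and workup.

Crosslinked PDMAEMA could survive extraction without being attached to cellulose, and her control would not reveal that. This would undermine a claim about grafting, but she is ranking overall content, so trapped polymer properly counts. Uneven composition is also a limited concern, because grinding and transmission through KBr sample the bulk, and separate batches test whether the preparation is consistent. Taking a ratio largely cancels differences in pellet loading.

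The denominator deserves the closest look. The 897 cm⁻¹ cellulose band is fairly weak and responds to chain order, so it could change without a matching change in cellulose mass. Here, though, all powders were dissolved and regenerated by the same route. If additional polymer disrupted cellulose packing, we would expect that band to strengthen per unit cellulose, which would tend to flatten the observed trend. A weak band at the highest feed could make the exact ratio imprecise, but the differences are well beyond batch scatter, and baseline bias is unlikely to create the whole ordering across a fivefold feed range.

I would accept her ranking and go ahead as planned. The powders very likely contain increasing PDMAEMA relative to cellulose from 1:1 through 1:3 to 1:5. I am fairly confident that the risk of a wrong order is low, and her claim requires neither absolute percentages nor proof of covalent attachment.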